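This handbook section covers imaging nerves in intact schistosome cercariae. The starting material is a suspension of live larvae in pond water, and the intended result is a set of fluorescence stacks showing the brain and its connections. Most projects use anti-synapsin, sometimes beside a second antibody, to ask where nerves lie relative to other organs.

Fix for 2 hours and permeabilize with SDS, never adding Proteinase K to a synapsin sample. Although the enzyme helps some stains, it weakens this one, probably through epitope loss.

1. Combine the suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water. This gives 4% for the 2-hour fixation.
2. Rinse in PBS with 0.3% Triton X-100 to remove fixative.
3. Treat with 1% SDS in PBS for 20 minutes to admit antibodies. Room temperature keeps the SDS dissolved.
4. Rinse and block for about 2 hours to limit background. Give each antibody a night at 4 °C, with over 2 hours of washing between primary and secondary.
5. Inspect the nerves themselves. Digested animals often keep bright tubulin signal in flame cells after losing it in nerves, so overall brightness misleads.
6. Try any new antibody with and without digestion, structure by structure, because the evidence is qualitative and may not extend beyond the anti-Drosophila synapsin monoclonal. In a co-stain, the most sensitive target sets the treatment.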